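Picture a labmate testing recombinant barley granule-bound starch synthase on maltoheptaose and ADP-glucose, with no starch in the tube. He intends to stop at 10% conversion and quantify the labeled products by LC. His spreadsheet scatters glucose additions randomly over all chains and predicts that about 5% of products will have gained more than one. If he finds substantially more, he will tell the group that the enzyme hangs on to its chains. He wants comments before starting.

He could pass that test with an enzyme that releases every chain. His spreadsheet gives all lengths the same rate, but activity almost triples between seven glucoses (DP7) and DP8, his first product. When products react r times faster than the acceptor, a distributive enzyme extends roughly rx/2 of them again at low conversion x. If the jump reflects faster single additions, he should expect around 15% without any retention.

He should replace the spreadsheet with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c is concentration and k comes from initial rates measured on each available length. He should vary the remaining rates and compare profiles at equal glucose incorporation. A maltotriose reaction followed past DP7, for up to a day, will show the whole change, from apparently distributive short products to accumulated DP7 and a long tail.

For the claim itself, he needs DP8 as the acceptor and several low conversions. He should subtract impurities present before donor addition and extrapolate the multiply extended share of products to zero conversion. He should tell the group that the data support processivity only if that share remains clearly above zero.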